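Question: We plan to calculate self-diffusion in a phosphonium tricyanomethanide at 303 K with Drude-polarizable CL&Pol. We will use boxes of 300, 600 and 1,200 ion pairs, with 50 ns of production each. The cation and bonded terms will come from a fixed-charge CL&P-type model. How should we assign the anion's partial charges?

Best answer: Finite-size error is the usual concern with diffusion, but your three boxes let you extrapolate it away.

I would look harder at the atoms partly hidden by their neighbours. When parameters are fitted to something seen from outside, interior values can vary widely without spoiling the fit. A model that responds to local fields may then magnify errors that were previously harmless. Your central carbon is partly shielded by three cyano groups, and Drude dipoles supply that response, so potential-fitted charges might give you a mobility that belongs only to the model.

This is probably what goes wrong in phosphonium tetracyanoborates. There, CHELPG charges can look reasonable until polarization is added, whereupon the anions aggregate and diffusion becomes roughly four to seven times too slow. Atomic dipole moment corrected Hirshfeld (ADCH) charges restore agreement with experiment, provided that Lennard-Jones scaling is confined to cation–anion pairs.

For tricyanomethanide this is only a suspicion, so derive both sets. Average equivalent atoms, make each set total −1, and enter it before adding Drudes. Scale only cation–anion well depths in both models. Then keep the set that reproduces measured density and diffusion without developing close anion–anion contacts beyond those in the fixed-charge liquid.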